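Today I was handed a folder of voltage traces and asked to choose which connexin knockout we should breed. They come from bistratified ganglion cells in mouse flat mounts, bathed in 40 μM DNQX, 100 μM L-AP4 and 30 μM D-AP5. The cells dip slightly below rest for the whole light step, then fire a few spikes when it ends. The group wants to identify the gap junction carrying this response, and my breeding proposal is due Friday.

I cannot choose a knockout until I know that coupling is involved. This waveform fits leftover OFF bipolar input, probably because DNQX spares some GluK1 kainate current. I will repeat 15-second steps before and after adding 1 μM ACET to block GluK1, comparing the final five seconds with baseline and inspecting offset firing. If the response largely disappears, yet persists in time-matched controls, it gives us no reason to breed. Such leakage is not found by every lab and can escape population spike recordings, so my proposal will start with this voltage test.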